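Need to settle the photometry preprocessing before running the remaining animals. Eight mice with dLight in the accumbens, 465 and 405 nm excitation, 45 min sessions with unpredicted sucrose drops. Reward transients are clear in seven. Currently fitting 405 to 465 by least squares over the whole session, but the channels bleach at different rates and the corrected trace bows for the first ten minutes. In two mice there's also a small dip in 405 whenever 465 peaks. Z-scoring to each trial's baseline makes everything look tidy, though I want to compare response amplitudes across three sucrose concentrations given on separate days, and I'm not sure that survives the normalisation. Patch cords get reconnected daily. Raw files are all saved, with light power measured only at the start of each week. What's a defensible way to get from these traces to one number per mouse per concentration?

I'd use the mean baseline-subtracted ΔF/F in a fixed reward window. Drop the per-trial z-score, because it makes amplitude depend on baseline noise.

1. Low-pass at about 10 Hz, trim the first minute and subtract the system background if you have it.

2. Fit a double exponential to each channel separately, then calculate (F minus fit)/fit. This should remove the bow.

3. Regress the detrended 405 onto the detrended 465 outside reward windows, then subtract the fitted values throughout. However, 405 isn't perfectly isosbestic for dLight, so those dips are probably sensor signal and subtraction could inflate the peaks. Run all mice with and without it, and if motion is small, use detrended 465 alone for everyone.

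4. Align to the first lick, if recorded, subtract the mean from the two seconds before delivery, and average over roughly 0 to 2 s. Average the same number of trials per session, then compare concentrations within mice.

Reconnection remains the weak point, since ΔF/F only partly cancels coupling changes. Check raw baseline fluorescence across days for jumps. For the remaining animals, measure power daily and interleave concentrations within sessions, or counterbalance days and include a few drops of a common reference concentration.

Set your inclusion rule now, and check expression and fibre placement in the eighth mouse before excluding it.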